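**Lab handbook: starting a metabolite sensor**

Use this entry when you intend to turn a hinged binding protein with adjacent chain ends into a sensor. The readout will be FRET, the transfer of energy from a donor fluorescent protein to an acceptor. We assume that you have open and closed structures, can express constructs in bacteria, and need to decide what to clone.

Most people first insert the fluorophores wherever the structure moves farthest. In the ADP-binding protein ParM, that misses a modest working sensor: fusions to its adjacent termini yield more bacterial screening candidates than insertions in loops closing about 20 Å.

1. Build small terminal and insertion libraries with identical fluorophore pairs, since ParM's ranking isn't established for other proteins.
2. Desalt the lysates, because cellular ligand can saturate a sensor.
3. Screen equal numbers with and without ligand, holding pH fixed because it affects fluorescence.
4. Keep clones whose donor and acceptor peaks reproducibly move oppositely. Either direction of FRET change is useful.
5. Retest purified hits beside a nonbinding mutant. If it responds too, fix the assay, because binding cannot explain its signal.

*"Why would the ends work, and do I need to know before cloning?"*

Binding might rotate the fluorophores, or shift their separation slightly. The cause is unsettled, and the screen detects either. Make both libraries, pursue insertions if they respond better, and otherwise optimize the responding terminal fusions' linkers.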